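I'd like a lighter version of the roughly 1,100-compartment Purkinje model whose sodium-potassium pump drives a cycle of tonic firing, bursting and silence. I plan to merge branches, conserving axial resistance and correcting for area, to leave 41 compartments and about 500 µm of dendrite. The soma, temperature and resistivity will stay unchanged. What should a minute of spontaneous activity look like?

You are simplifying the cable between two spike generators. If that brings them too close, one can interfere with the other and a firing mode can vanish. Squeezed into a few short compartments, this model loses tonic firing, probably because somatic activity immediately overcomes the potassium current restraining the dendrites.

Your plan keeps just enough distance, though. Your 41 compartments retain about 500 µm, which is enough for plain collapse to preserve this model's cycle.

Expect tonic firing without dendritic calcium spikes, then bursts with one calcium spike each, then silence, although the durations may not match the original exactly. Go ahead with the reduction as you describe it.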